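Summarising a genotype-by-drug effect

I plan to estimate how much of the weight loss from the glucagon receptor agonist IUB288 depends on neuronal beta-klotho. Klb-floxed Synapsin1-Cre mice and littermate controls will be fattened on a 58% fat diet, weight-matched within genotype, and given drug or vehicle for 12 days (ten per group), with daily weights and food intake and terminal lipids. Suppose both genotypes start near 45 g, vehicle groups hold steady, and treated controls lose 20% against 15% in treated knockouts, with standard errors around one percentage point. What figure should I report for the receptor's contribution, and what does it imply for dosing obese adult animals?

With steady vehicle groups and equal starting weights, the arithmetic is simple. Controls lose about 9 g and knockouts about 6.75 g, so deletion removes five of the twenty percentage points. The standard error of that gap is about 1.4 points, or nearer 2 if the vehicle groups contribute similar uncertainty.

The main question is whether a lifelong deletion represents the receptor's role in an adult. Synapsin1-Cre acts before birth, so altered circuitry could blunt the response, or compensation could conceal a larger role. To explain your result away, though, development would have to account for essentially the whole gap. Your knockouts reach the same obese weight, hold steady on vehicle and respond strongly to the drug, which argues against a broad disturbance. There is also a direct adult mechanism, since glucagon receptor agonism raises hepatic FGF21, which acts through neuronal beta-klotho to increase energy expenditure. A developmental contribution isn't excluded, but it is the less likely explanation.

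Incomplete recombination could also leave some responsive neurons and make you underestimate the contribution. It would take substantial residual signalling to turn a minority role into a dominant one, and checking Klb expression in hypothalamus and hindbrain would show how much remains.

I would report that neuronal Klb deletion reduced weight loss by five percentage points, or about 25% of the drug's effect, with a rough 95% interval of 10–40%, somewhat wider if the vehicle groups are equally noisy. Support that with the genotype-by-treatment interaction. For obese adults, the likeliest implication is that central beta-klotho signalling is needed for the full response, while about three quarters persists without it at this dose over 12 days. One dose cannot tell you whether more drug would close the gap, so don't convert the figure into a dose adjustment.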